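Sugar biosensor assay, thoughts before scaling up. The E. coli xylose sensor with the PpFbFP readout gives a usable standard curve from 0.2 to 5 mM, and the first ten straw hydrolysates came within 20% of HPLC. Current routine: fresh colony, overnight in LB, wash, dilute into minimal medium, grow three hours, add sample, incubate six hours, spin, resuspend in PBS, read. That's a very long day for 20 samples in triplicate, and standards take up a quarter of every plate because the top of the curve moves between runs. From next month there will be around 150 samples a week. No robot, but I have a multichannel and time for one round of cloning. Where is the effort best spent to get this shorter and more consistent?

Spend the cloning round replacing PpFbFP with superfolder GFP, and start each assay from frozen cells. An aerated assay gains little from an FbFP, and the brighter signal should let you read earlier without spinning. PpFbFP may also be part of why the top of your curve moves. When strongly expressed in minimal medium, especially with glycerol, its signal per OD can fall despite steady promoter activity, partly through degradation.

1. Freeze one large batch. Grow to mid-log in minimal medium, concentrate, and store single-use aliquots in 15% glycerol at -80 °C. Thaw, wash once in bulk and recover for 30 to 60 minutes. This removes the preculture and probably much of the drift, and you can start with your current strain.
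2. Change only the coding sequence. Run one time course with 150 µL per well at about OD 0.1, shaking at 37 °C, and choose the earliest reliable reading of fluorescence per OD, probably two to four hours. Include the old strain at 5 mM xylose to see whether only its signal falls.
3. Dilute samples to about 0.5 to 2 mM, away from the unstable top, after rechecking the range. Two dilutions in single wells tell you more than triplicates, because disagreement exposes interference.
4. Cut standards to six levels in duplicate, including zero. That fits 40 samples and four control wells per plate, or four plates a week.

Hydrolysate glucose can repress the response, while acetate and furans inhibit growth, so check xylose spike recovery for each new feedstock or pretreatment. Subtract a time-zero reading for hydrolysate fluorescence, keeping the wash for dark samples. Before switching, rerun your ten HPLC samples, and keep one as a control on every plate.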